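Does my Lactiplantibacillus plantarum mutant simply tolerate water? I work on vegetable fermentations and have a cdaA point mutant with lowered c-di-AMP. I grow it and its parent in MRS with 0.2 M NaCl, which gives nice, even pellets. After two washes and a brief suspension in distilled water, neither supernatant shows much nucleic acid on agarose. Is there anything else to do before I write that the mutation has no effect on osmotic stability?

Yes, change what the cells grow in just before harvest. In Lactococcus lactis with low c-di-AMP, added NaCl, glucose-M17 or heart infusion can conceal fragility that shows after growth in unsalted glucose-yeast extract broth (GY). The protection survives washing, so your rinses do not rule it out. Whether this extends to your species or to MRS is uncertain, and a pilot will tell you.

Leave your starters as they are. Inoculate each strain at 1:100 into your current medium, plain MRS and GY. A liter of GY takes 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4. Add mutant cultures in GY with 0.05 to 0.2 M NaCl purely to test rescue. Collect everything near OD600 0.5, repeat your water treatment and save the washes in case cells burst early.

Brighter mutant bands from unsalted GY that fade with salt would indicate a masked defect. If the mutant needs salt to grow, give both strains the smallest amount that works.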